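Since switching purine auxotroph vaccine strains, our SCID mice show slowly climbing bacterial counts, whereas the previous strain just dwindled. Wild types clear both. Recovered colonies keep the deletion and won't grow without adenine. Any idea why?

Most likely the new strain scavenges enough host purine to grow slowly, which only mice with adaptive immunity can clear. Your colony checks argue against reversion, but don't show how little purine is enough.

1. The block may be at a different step. Mutants blocked before IMP, such as purD or purE, can use host hypoxanthine, whereas purA mutants need scarcer adenine compounds. Adenine rescues both on plates. If so, you need a tighter block or a second attenuating deletion.
2. The parent strain may be more virulent. Suspect this if both strains lack the same gene, and return to the old background.
3. The inoculum may be higher. Check your back-plating records and match doses by CFU, since OD calibrations differ between strains.

To separate these, compare washed cells of both stocks and your mouse isolates on defined medium with no purine, hypoxanthine or an adenine dilution series. Growth of only the new strain on hypoxanthine, or at low adenine concentrations, supports the first explanation, while identical profiles point towards background or dose. If the isolates outgrow their own stock, sequence them for secondary changes.

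Meanwhile, monitor the SCID mice more closely and tell your vet and biosafety officer, because disease can appear weeks later. If you need safety in immunodeficient hosts, go back to the previous strain.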